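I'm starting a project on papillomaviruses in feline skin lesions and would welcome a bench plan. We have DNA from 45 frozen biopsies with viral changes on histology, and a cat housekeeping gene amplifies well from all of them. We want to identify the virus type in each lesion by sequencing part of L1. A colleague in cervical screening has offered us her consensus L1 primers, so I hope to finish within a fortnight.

An L1 read arises only after both primers bind the viral DNA well enough to extend, so the types you see depend on the types the primers fit. Your colleague's pair was built around human mucosal viruses. Feline types are distant from these, and even heavily infected lesions could come back blank. The housekeeping result says nothing about that fit.

Collect the known feline L1 sequences and align each lineage separately. For each, choose a pair flanking about 200 bases that distinguish types. Match the 3′ ends closely, allow only a few degenerate positions, and shift any primer that fits badly. Stretching one consensus pair to cover everything would leave little of each useful variant.

Mix the pairs at an initial 0.2 µM per primer, run the PCR, then gel-purify, sequence and compare with feline references.

I am borrowing this strategy from limited experience with swine influenza, so first try both primer sets on known positives from each lineage. Record any remaining blanks as untyped, since an undescribed virus could escape the pool too.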